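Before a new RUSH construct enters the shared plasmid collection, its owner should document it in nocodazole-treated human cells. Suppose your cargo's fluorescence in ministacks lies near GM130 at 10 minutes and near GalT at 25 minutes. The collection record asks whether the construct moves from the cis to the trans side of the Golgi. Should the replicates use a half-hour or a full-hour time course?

1. Identify the claim. Short chases can mislead when a trans-Golgi plateau is taken to mean that cargo skips the trans-Golgi network. Late arrival there varies between labs and would need checking in your cells. This record asks only about cis-to-trans movement, which a short course shows.

2. Fix replicates at intervals through 30 minutes and measure cargo against GM130 and GalT, since these markers span the movement in question.

3. Keep to the half-hour course. If the shift repeats, record that the construct moves from cis to trans.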